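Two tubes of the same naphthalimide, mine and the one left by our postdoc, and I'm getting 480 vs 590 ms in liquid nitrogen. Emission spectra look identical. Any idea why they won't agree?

My best bet is that the two glasses differ. Solvent composition can change a triplet lifetime by this much while barely affecting the spectrum. Decay rates add, and yours differ by only 0.4 per second, so a weak effect is enough.

First, measure both tubes back to back, refreezing each three times and using the same excitation, fit window and free baseline. Wait until vigorous boiling stops, keep the sample submerged, and record for about 3 s. If either tube wanders by around 100 ms, look to freezing or fitting. If the gap holds, I'd check these in order:

- The solvents may differ. Deuterating the solvent alone can lengthen the lifetime, possibly because C-D vibrations accept the energy less readily than C-H, so see whether the 590 ms tube was made with NMR solvent. Halogenated residues can shorten the lifetime and water changes the glass. Check the postdoc's notebook, then remake yours in matching, dry solvent with the same deuteration.
- One tube may be better degassed. Oxygen matters most in soft or cracked glasses, so give the shorter-lived sample three freeze-pump-thaw cycles and remeasure.
- The concentrations may differ, allowing aggregation or triplet interactions. Compare absorption spectra, then try fivefold dilution and weaker excitation.
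- One may contain an impurity or photoproduct. Look for a lifetime that changes with excitation or emission wavelength, and repurify if it does.

If the postdoc's tube is sealed, keep it intact as a reference. Should the gap remain unexplained, make two independent fresh samples and report their lifetime and spread with the solvent, its isotopic composition and the concentration. The longer value isn't automatically the right one.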